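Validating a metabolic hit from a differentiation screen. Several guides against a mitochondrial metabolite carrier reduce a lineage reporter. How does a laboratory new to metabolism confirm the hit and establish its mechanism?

Start with a genetic rescue, and check that the lineage itself is affected. Use two or three individual guides, confirm protein loss, and re-express a guide-resistant cDNA alongside a transport-dead mutant, checking that both reach mitochondria at similar levels. Measure endogenous markers, viability and division, because sick or slowly dividing cells often score as differentiation hits.

Then work toward mechanism in this order:

- Test general mitochondrial health by oxygen consumption, since a broad respiratory defect would change your interpretation.
- Run targeted metabolomics before the phenotype appears, with four to six independent cultures per group. Rinse quickly, extract in 80% methanol on dry ice, and normalize to parallel cell counts.
- Trace carbon-13 glucose or glutamine for roughly 6 to 24 hours in medium with dialyzed serum, because pool sizes alone can hide altered pathway use.
- Restore the missing metabolite, matching pH and salt, and confirm uptake. For the citrate carrier, add citrate, expressing the transporter SLC13A5 if needed. Test 1 to 5 mM acetate separately, in control cells too. Acetyl-CoA made from acetate by ACSS2 may feed a different pool, and boosting that route can even worsen airway ciliated differentiation, so a failed bypass doesn't exclude an acetyl-CoA mechanism.
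- Knock out the next enzyme in the proposed pathway, which should reproduce the phenotype.

Involve a metabolomics core before collecting samples, and confirm that the phenotype survives dialyzed serum, since serum nutrients can mask or modify it. If whole-cell measurements show nothing, rapid mitochondrial immunopurification can reveal compartment-specific changes. If knockout is too toxic, use inducible CRISPRi, which also lets you find when the carrier is needed.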